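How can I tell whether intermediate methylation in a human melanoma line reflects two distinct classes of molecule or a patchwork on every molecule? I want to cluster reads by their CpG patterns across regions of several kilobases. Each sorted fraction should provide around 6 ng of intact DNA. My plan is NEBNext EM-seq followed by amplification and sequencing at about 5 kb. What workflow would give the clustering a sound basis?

Clustering needs many independent long molecules at each locus. A sparse library gives you few, and PCR copies of one molecule can look like a cluster. The change I would make first is at the bench, where you should denature in about 67% formamide at 80 °C.

Following the kit's 20% at 85 °C does produce something to sequence, which is why people overlook this step. With a few nanograms of long DNA, however, it produces less library, and sequencing more deeply cannot add templates that are absent.

1. Prepare your multi-kilobase fragments and ligate the adapters. Including unmethylated control DNA of similar size before ligation lets you check conversion.
2. Oxidize with TET2, purify on beads, and elute with 6.6 µL of elution buffer.
3. Add 13.4 µL of formamide and mix gently.
4. Incubate for 10 minutes at 80 °C, then chill without delay.
5. Pipette the APOBEC reagents directly into that mixture to reach 100 µL. No cleanup is needed, because the enzyme functions at the resulting formamide level of about 13%. Keep the full volume, since it provides the dilution.
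6. Finish deamination, purify, run a long-range PCR that accepts uracil, and sequence.
7. Confirm that the control is almost fully converted, collapse duplicates, and retain reads spanning each region.
8. Cluster those reads and plot their individual methylated fractions. Distinct high and low groups support two classes of molecule, whereas mostly intermediate reads support a patchwork.

Methylation values from this preparation match short-read EM-seq well. Its libraries also show wider CpG coverage and less duplication, at a small cost in sequencing output, although how much of that is owed to denaturation itself is unsettled. The increase in yield is established for samples like yours, so prepare every fraction this way and cluster only the deduplicated reads.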